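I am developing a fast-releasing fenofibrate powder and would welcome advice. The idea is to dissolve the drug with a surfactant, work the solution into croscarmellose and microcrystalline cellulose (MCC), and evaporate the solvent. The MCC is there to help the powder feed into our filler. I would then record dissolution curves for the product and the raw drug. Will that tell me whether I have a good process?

A dissolution curve reflects both how readily a drug dissolves and how quickly it leaves its carrier. Your powder could therefore beat raw fenofibrate while losing to a simple mixture of its own ingredients.

That loss to a dry blend happens when ezetimibe, surfactant, croscarmellose and MCC are dried together, probably because the drug becomes lodged in cellulose. Holding the MCC back until after drying doubles its early release. Results vary by lab and drug, though, and cannabidiol dried onto MCC and silica outpaces its dry blend. Fenofibrate needs its own comparison.

Make one batch by loading the croscarmellose alone, drying, sieving and then mixing in dry MCC. Make a second your way, with identical composition and the same sieve cut. Make a third by dry blending. Run three vessels of each at equal drug doses, sampling at 10 and 45 minutes. Rank them on those samples, because even a highly soluble, largely amorphous product can release slowly.

Take the first batch forward unless one of the simpler two releases at least as quickly.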